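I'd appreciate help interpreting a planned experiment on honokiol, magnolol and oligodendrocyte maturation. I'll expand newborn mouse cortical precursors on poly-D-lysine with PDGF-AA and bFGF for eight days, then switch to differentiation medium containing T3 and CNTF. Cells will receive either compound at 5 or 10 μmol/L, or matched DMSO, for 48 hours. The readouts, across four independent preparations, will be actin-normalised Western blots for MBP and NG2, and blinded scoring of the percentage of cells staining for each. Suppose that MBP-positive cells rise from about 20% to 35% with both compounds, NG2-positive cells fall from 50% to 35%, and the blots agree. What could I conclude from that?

Each precursor you switch into differentiation medium can remain NG2-positive, divide, mature through an intermediate stage into an MBP-positive cell, take an astrocytic fate, or die. Detached cells leave with the washes, so both your staining percentages and your actin-normalised blots describe only what remains. Their agreement therefore can't by itself exclude enrichment through precursor death or slower division.

The size of the change helps, though. Take 100 control cells, of which 20 express MBP, 50 express NG2 and roughly 30 express neither. Reaching 35% MBP without extra maturation requires the total to fall to 57. If all 43 missing cells were precursors, NG2 would drop to about 12%, far below your 35%. Conversely, removing just enough precursors to reach 35% NG2 raises MBP to only 26%. Matching both figures requires losing about 60% of the precursors and over 40% of the unlabelled cells, which should visibly thin the cultures. Slower division is unlikely to create that gap within 48 hours, because mitogen withdrawal and T3 already restrain proliferation in the controls. A net shift of 15 cells per hundred towards maturity fits much more simply.

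CNTF can also encourage astrocytic differentiation, which could lower NG2. However, it is present in every group, and diverting cells to astrocytes would not raise the MBP-positive fraction. The unlabelled share also stays at about 30%.

You could reasonably conclude that both compounds promote oligodendrocyte maturation under these conditions, giving about 1.75 times the proportion of MBP-positive cells at 48 hours. Report total nuclei and MBP-positive cells per field from the same images, where I would expect broadly similar totals and more mature cells. The result would not distinguish faster maturation from a greater final yield, or establish that these cells can myelinate axons.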